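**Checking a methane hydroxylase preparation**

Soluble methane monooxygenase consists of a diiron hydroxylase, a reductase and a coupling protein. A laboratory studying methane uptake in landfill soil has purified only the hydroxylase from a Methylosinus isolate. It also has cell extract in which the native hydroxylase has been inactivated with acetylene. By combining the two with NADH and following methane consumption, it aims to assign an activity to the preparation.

In most assays, more enzyme gives more signal. When an extract provides the partner proteins, however, additional hydroxylase can reduce the overall rate until a sound preparation seems inert. The likely cause is that surplus hydroxylase holds scarce partners in unproductive complexes.

Fix the amount of extract protein and begin with one tenth of that mass of hydroxylase. Test a quarter, a half and double this dose alongside it. For 10 mg of extract protein, the series is 0.25, 0.5, 1 and 2 mg. The useful range can be narrow, with failure at only 2.5 times the starting dose. These figures are borrowed from limited work on isoprene monooxygenase, so each new enzyme needs its own titration.

Include buffer, inactivated extract and mock-treated extract as controls. Adding the largest dose to mock-treated extract exposes any inhibition. Within the proportional range, apparent specific activity is the gain in rate over inactivated extract, divided by hydroxylase mass.

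Before rejecting a preparation, reduce the dose or supply equimolar coupling protein, then examine its iron content and subunit composition.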